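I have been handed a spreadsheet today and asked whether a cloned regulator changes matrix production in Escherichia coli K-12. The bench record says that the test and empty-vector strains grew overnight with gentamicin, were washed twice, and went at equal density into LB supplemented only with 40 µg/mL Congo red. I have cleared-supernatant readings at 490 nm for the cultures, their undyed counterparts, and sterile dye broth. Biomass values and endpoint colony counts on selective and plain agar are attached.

I would normally count all the dye missing from the supernatant as bound, and the weakness there is that precipitated dye goes missing too. That matters when gentamicin is kept in the dye broth, since it can bring Congo red out of solution and imitate matrix production.

So where was the gentamicin here? It was in the overnights, but the cells were washed twice and moved into LB containing only dye. The selective plates came afterward and never touched the measured liquid. The cause is absent, and I have no reason to request a rerun.

I'll do the ordinary calculation, 100 × [1 − (S − B)/C], taking S from each dyed culture, B from its undyed counterpart, and C from the sterile dye broth. If the strains grew differently, I'll divide by biomass. I'll also divide the selective colony counts by the plain-agar counts, as usual, because plasmid loss would tend to understate the regulator's effect.

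Then I'll compare the test strain with the empty vector across replicates and report the difference in dye binding.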